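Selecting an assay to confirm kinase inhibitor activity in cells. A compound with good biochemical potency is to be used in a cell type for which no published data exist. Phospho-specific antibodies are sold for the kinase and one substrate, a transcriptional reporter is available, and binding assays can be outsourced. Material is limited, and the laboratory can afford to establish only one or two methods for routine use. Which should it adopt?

The best default is a quantitative blot for the phosphorylated substrate, normalised to total protein, because it shows whether kinase output is blocked. Validate it with a broad dose response, with and without stimulation, and once against a knockdown or an unrelated inhibitor.

The second method depends on the biology:

1. The phospho-kinase antibody is usually best if it detects autophosphorylation, particularly when other kinases share the substrate, and it uses the same lysate. Sites phosphorylated by upstream kinases can persist or rise despite inhibition.

2. The reporter suits large sample numbers in easily transfected cells, but is indirect and needs a viability control.

3. An outsourced cellular binding assay is worth a single run if the blots are ambiguous, although binding alone does not prove inhibition.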